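A microbiologist would naturally assume that a clean overnight zone around a meropenem disk holds no survivors. With some bacteria that degrade the drug, however, colonies appear inside it by 40 hours.

Similarly, a one-week marrow culture yields dendritic cells from fast progenitors, while others peak after two weeks, probably because they have more stages to traverse. In each case, the routine reading reports a delay as an absence.

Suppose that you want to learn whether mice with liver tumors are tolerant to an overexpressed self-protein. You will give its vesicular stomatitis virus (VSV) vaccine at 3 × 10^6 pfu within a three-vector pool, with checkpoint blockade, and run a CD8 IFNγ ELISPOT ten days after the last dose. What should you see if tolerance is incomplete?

This plan also takes one reading, timed for the quickest participants, so latecomers go uncounted.

| System | Sets the schedule | Arrives late | False conclusion |
|---|---|---|---|
| Disk test | Lawn | Surviving cells | No survivors |
| Marrow | Fast progenitors | Slow progenitors | Unproductive |
| Vaccine | Antiviral cells | Self-reactive cells | Fully tolerant |

You might therefore see only background even though the mice can respond.

A CD8 response to a VSV-encoded self-antigen can expand between days 10 and 30, when antiviral responses shrink, and a pooled dose can leave it undetectable early. This is known for one antigen, and the mechanism is unsettled. Before inferring tolerance, test at about day 30, including the vaccine alone at 10^7 pfu. Compare with irrelevant-antigen controls given the same total dose and blockade and harvested that day.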